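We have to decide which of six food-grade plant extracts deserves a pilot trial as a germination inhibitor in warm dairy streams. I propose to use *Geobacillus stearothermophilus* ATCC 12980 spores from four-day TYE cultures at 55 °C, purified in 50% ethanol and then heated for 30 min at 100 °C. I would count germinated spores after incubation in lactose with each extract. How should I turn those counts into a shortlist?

First take the heating out of your preparation, because the shortlist depends on spores that germinate when no extract is present. Ethanol alone activates this strain, as does heat alone, but ethanol followed by heat essentially abolishes its lactose response. Your spores would stay bright in every tube, and a useless extract would be indistinguishable from an excellent one.

Prepare three independent stocks with one water wash, 1 h in 50% ethanol at 25 °C, and four water washes. Avoid Tween washes, which make this activation unreliable. Incubate the unheated spores at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM lactose for 4 h at 55 °C, with and without each extract. Score 100–150 spores per tube, including grey ones with the dark as germinated.

Calculate percentage inhibition as 100 × (1 − germinated fraction with extract / germinated fraction without it). Use each stock's own control, since germination is not always complete. Send forward the extract with the greatest consistent inhibition across the three unheated stocks.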